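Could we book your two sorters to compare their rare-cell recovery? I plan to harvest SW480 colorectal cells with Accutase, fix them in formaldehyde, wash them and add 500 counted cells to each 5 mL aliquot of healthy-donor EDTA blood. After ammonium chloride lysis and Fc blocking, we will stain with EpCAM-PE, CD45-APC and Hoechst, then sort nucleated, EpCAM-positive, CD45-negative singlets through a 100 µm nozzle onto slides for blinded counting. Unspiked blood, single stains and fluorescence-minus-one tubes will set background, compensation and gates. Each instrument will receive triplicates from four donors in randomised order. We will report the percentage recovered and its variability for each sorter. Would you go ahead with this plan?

Your comparison needs the spiked cells to stay recognisable and to reach both instruments in the same condition. Harvesting could strip surface antigen, but Accutase is gentle and SW480 cells express EpCAM well. Formaldehyde can weaken some epitopes and raise autofluorescence, yet a bright PE stain on an abundant antigen should leave ample separation from leukocytes, and your staining controls would reveal a poor signal. Washing before spiking keeps fixative from hardening the red cells and impairing lysis.

Fixation also alters scatter and lets Hoechst enter more readily, so the tumour cells, which already carry extra DNA, may look brighter than the unfixed leukocytes. That would matter with a narrow diploid or lymphocyte gate, but you are using Hoechst simply to identify nucleated events. There is no viability dye to reject the fixed cells. Ammonium chloride should do them little harm, and EDTA helps limit clumping without being likely to disturb EpCAM staining.

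Some cells will stick to tubes, disappear in washes or be lost from slides. Those losses lower absolute recovery, so your percentages will describe the whole workflow on each sorter, but shared preparation and randomised order should stop them favouring either machine. The 100 µm nozzle comfortably accommodates these cells. With roughly 20 to 50 million leukocytes per aliquot, coincidence aborts may cost some targets, although that is part of the performance you want to compare.

False positives are addressed by unspiked blood and CD45 exclusion, while counting on slides checks actual delivery independently of the sorter's tally. Sampling variation in a 500-cell spike is roughly 4 to 5%, small enough for twelve samples per instrument to reveal a practically important difference.

I would go ahead as planned. I am fairly confident that none of these risks would materially distort the comparison between the two sorters.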